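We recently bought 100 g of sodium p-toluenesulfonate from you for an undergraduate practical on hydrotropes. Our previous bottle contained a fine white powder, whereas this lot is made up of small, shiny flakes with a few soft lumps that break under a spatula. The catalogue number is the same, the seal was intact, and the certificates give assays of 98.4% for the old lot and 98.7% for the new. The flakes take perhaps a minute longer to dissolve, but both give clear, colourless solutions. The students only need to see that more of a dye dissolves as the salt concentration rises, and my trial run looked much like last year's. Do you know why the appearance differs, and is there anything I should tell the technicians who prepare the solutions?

Nothing you describe suggests a problem, and you can use the new lot as before. The flakes most likely reflect different crystallisation, drying or milling, and dissolve more slowly because they have less surface area. Soft lumps usually come from settling or slight moisture uptake, and the assay difference is negligible here.

Your technicians only need to do the following:

1. Break up any lumps and weigh the usual amount.
2. Stir until fully dissolved, warming gently for the strongest solutions if needed, then make up to volume at room temperature.
3. Keep the bottle tightly closed in a dry place.

Concentrated stocks can crystallise in a cold room overnight, but warming and stirring will restore them before class.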